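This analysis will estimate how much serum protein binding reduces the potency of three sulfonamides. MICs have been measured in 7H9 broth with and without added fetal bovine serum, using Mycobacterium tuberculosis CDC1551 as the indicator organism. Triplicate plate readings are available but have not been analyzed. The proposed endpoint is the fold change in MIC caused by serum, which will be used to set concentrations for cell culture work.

The indicator strain has a truncated metH, and serum carries vitamin B12, which 7H9 lacks. B12 represses MetE, this strain's only functional methionine synthase. The inferred trapping of methylfolate greatly increases sulfonamide potency, so it could conceal or reverse any loss from protein binding.

Before interpreting the serum shift, we will therefore measure serum-free MICs for CDC1551 and MetH-intact H37Rv in three arms: no supplement, B12, and B12 with 1 mM L-methionine. Cyanocobalamin will be protected from light and titrated from 1 µM to an MIC plateau. Arms without drug-free growth will be reported as uninterpretable.

The sensitization ratio will be the unsupplemented MIC divided by the B12 MIC. A large ratio confined to CDC1551 will disqualify its serum shift as a measure of binding, and we will measure that shift in H37Rv instead. Sensitization retained in the methionine arm will count against simple amino acid starvation.

Because the availability of serum B12 to these bacteria is uncertain, chosen concentrations will be checked in both strains by macrophage colony counts at 0 and 72 hours, with untreated controls.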